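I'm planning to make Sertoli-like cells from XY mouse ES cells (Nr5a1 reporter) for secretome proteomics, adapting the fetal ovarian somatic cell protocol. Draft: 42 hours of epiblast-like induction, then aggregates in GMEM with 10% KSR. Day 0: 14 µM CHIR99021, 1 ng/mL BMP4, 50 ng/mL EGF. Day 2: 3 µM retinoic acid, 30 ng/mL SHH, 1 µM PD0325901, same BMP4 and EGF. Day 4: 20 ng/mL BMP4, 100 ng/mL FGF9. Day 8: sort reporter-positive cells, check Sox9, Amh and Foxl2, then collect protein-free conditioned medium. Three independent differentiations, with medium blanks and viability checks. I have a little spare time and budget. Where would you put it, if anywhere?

Picture day 8 with plenty of healthy, reporter-positive cells and a reproducible secretome. Would that mean Sertoli cells? Nr5a1 also marks bipotential gonadal progenitors, early ovarian somatic cells and steroidogenic cells, so a good sort could yield any of them. Medium blanks and viability checks address carryover and leakage, and three differentiations address variability, but a consistently wrong fate would pass them all.

Your Sox9, Amh and Foxl2 measurements should reveal that. They would do so only at the end, though, and would leave you without a working alternative. So how likely is a result with low Amh and abundant Foxl2?

The recipe was built to make ovarian cells, and the push towards testis comes from the Y chromosome and high FGF9. An XY genotype is not sufficient, because Sry must rise enough within a short window to establish Sox9. FGF9 helps sustain Sox9, but it may not initiate the programme against opposing signals. Wnt and beta-catenin signalling antagonize that switch, and endogenous Wnt can continue after CHIR is withdrawn. Meanwhile, BMP4 rises twentyfold on day 4, as the gonadal cells are emerging, and BMP signalling can favour Foxl2 and the granulosa programme. There is a real risk that the inherited conditions will steer XY cells towards an ovarian or mixed state.

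What if few cells turned on the reporter at all? That would point to early patterning, but those steps build a precursor common to both sexes, so there is little reason to alter them. The later medium is the doubtful part, although simply dropping BMP4 might cost yield, which argues for a comparison.

Put the spare resources into one small pilot before the proteomics. Split aggregates on day 4 into your draft, no BMP4, added Wnt inhibitor such as IWR-1, and both changes together, keeping FGF9 throughout. On day 8, stain the sorted cells for your three markers. Run the three differentiations in whichever condition gives the most Sox9-positive, Amh-positive, Foxl2-negative cells at useful purity, keeping the draft if it does equally well. If none does, postpone the proteomics.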